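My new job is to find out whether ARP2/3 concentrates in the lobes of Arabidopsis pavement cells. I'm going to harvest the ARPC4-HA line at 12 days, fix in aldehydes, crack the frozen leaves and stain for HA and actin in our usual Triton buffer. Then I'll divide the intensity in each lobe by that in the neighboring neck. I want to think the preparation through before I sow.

The fixation needs changing. With aldehydes alone, I should expect the complex to wash away during staining, so a ratio near one might just be background divided by background. Its tolerance of 1% Triton in microsomes doesn't let me off. The advice to pre-fix with MBS crosslinker rests on hands-on experience, but with the very subunit and tag I'm using.

So my first bath will be 400 µM MBS for 20 minutes. My second will be 200 µM MBS, 2% fresh formaldehyde and 0.5% glutaraldehyde for an hour. I'll use both at room temperature, in 100 mM PIPES, 10 mM EGTA, 4 mM MgCl₂ and 0.05% Triton at pH 6.9. The MBS goes in at the last moment from dry DMSO, and Tris, glycine and thiols stay out.

Then I can wash, freeze-shatter, give the fragments an hour in PBS with 0.1% Triton, and stain. I'll carry untagged leaves along for background subtraction and calculate lobe-to-neck ratios in vacuolated cells that label for actin.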